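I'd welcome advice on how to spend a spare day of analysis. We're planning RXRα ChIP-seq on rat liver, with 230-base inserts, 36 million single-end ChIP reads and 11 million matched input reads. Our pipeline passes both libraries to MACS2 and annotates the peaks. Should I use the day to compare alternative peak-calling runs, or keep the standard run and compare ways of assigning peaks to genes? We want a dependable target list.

Notice that your pipeline lets a small library say what counts as normal in a larger one. Whenever a stand-in gives too low a value for normal, some noise gets labelled a finding, and later steps inherit the label.

Your stand-in is the input, from which MACS2 estimates local background. In liver, including it can produce severalfold more calls than leaving it out, probably because of such low estimates. This isn't established as a general rule, but if it applies to you, every assignment method will attach genes to the same doubtful peaks, and their agreement will falsely reassure you.

Spend the day on peak calling, and specifically on whether the matched input is adding weak peaks. Set `--nomodel --extsize 230 -q 0.05`, run once with `-c` and once without, and mask known artifact regions in both. Then look just at the calls that need the input to appear. Real sites should project above the neighbouring ChIP coverage and, as a group, contain more RXR motifs than matched random regions. Keep the input if they do, or if its main effect is to remove artifacts. If they are mostly featureless, annotate the no-control peaks, leaving out any with an obvious counterpart in the input.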